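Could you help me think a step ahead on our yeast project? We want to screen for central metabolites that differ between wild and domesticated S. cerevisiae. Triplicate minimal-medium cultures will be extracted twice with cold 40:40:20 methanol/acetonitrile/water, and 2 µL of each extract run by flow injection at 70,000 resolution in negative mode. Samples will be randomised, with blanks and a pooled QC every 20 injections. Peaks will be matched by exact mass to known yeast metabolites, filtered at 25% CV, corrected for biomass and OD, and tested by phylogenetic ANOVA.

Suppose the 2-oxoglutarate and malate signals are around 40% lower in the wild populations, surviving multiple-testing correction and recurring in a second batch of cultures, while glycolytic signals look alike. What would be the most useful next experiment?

My first thought is whether I trust the two ions, since flow injection separates nothing before ionisation. Deprotonated malate is at m/z 133.014 and 2-oxoglutarate at 145.014. At 70,000 resolution, neighbours such as glutamine at 145.062 are easily distinguished. Isomers and in-source fragments remain possible, but they would have to supply at least 40% of the domesticated signal at both masses. These acids are abundant in yeast and ionise well in negative mode, so that seems unlikely.

Could the wild extracts suppress ionisation more? That would repeat between batches and escape the pooled QC, but I would expect a 40% matrix effect to lower many other ions too. Unchanged glycolytic signals argue against it. Two related acids falling together most likely reflects a real difference.

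What I can't infer is that wild strains have a slower TCA cycle. A pool can shrink through lower supply or faster consumption. On abundant glucose, the cycle also runs largely as two branches, with 2-oxoglutarate feeding glutamate synthesis and much of the malate arising through pyruvate carboxylation. That ambiguity is the one worth spending an experiment on.

I would therefore run a 13C-glucose labelling time course in several wild and domesticated strains from independent lineages. I'd switch exponentially growing cultures into otherwise identical labelled medium, then rapidly quench samples from about 15 seconds to an hour. LC-MS would follow pyruvate, citrate, 2-oxoglutarate, succinate, malate, glutamate and aspartate, with standards confirming identities and pool sizes along the way. Alongside, I'd measure growth, glucose uptake, ethanol production and oxygen consumption. I expect the smaller pools to hold up. Lower fitted flux into them would indicate reduced supply in wild strains, while equal or higher flux would indicate faster turnover, especially towards respiration if oxygen consumption is also higher.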